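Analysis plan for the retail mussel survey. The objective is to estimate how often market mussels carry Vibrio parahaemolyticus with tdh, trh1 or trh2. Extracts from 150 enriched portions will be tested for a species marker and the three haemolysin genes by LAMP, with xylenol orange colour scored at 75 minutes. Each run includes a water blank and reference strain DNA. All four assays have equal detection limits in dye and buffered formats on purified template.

A simple count of yellow tubes could understate one gene while getting the others right. In mussel extract, an individual primer set may generate product but too little acid to shift the indicator. Agreement on purified template does not exclude this.

Each target will therefore be qualified in target-free mussels, inoculated in triplicate with 1, 10, 100, 1,000 and 10,000 CFU per portion before enrichment. Colour will be compared with electrophoresis of the finished reactions, performed in a separate area, and with qPCR of the extracts. Ladders from non-yellow tubes will count as readout failures. Any target with a poorer colour limit will be flagged, as existing evidence cannot predict which will be affected.

In species-positive samples, colour negatives for flagged or unqualified targets will undergo qPCR before prevalence is calculated. Any left untested will be listed separately as "not detected by colour, unconfirmed".

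In a subset tested by both methods regardless of colour, sensitivity will be calculated per gene as joint positives divided by all qPCR positives, with a 95% confidence interval.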